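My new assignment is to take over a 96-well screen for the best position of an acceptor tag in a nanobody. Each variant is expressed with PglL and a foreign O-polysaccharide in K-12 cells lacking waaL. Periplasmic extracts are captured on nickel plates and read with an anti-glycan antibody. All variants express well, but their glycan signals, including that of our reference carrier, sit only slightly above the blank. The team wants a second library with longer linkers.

When even the reference is weak, I should look at what all the wells share. This host keeps residual O-antigen genes despite producing no O-antigen, and they can impede glycosylation whichever linker I choose.

ELISA cannot tell me the fraction modified, so I'll blot the reference and a few variants against the tag, avoiding saturation. After background subtraction, conversion is the complete ladder's share of ladder plus bare band. I'll include glycan antiserum and a minus-PglL sample, and verify polymer production in ligase-positive cells.

Good conversion is quite possible in this background and would point me towards the plate assay. Poor conversion means trying a Lambda Red deletion of wbbH through wbbL, with the marker excised and wecA and precursor genes intact, before ordering more variants.

I'll induce identical constructs identically in both backgrounds and also measure purified conjugate sugar per litre, in case carrier expression simply falls. I know of no evidence for this nanobody, and our glycan might need a deleted enzyme. Without a gain, I'll turn to glycan supply and PglL levels.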